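A molecular label counts only the sites it can reach. An antibody specific to a protein's uncut precursor can miss compartments inside cells even when no cut form is detectable, possibly because folding or a partner hides its target. The precursor is then undercounted.

Chemical labels have the same weakness. The mouse protein TMC1 can reach the cell surface yet barely accept a label aimed at its lysines, probably because these are pressed against the membrane or tied up in bonds.

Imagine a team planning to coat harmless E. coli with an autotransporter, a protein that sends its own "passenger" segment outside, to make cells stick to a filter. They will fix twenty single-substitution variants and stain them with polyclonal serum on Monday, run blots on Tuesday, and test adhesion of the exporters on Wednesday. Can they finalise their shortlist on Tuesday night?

That timetable treats reachable sites as a census of molecules, although variants may fold those sites away. Like the precursor or TMC1, a passenger could be in place and overlooked, costing the team a good candidate.

One substitution can silence polyclonal staining of a functional, exported passenger that blots normally, apparently by changing its shape. How often is unknown. The team should add a day to expose dark variants, intact and unfixed, to proteinase K, starting at 20 µg/mL and 37°C, and blot again. Any whose passenger is digested, while a susceptible protein just inside the outer membrane survives, stays on the shortlist.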